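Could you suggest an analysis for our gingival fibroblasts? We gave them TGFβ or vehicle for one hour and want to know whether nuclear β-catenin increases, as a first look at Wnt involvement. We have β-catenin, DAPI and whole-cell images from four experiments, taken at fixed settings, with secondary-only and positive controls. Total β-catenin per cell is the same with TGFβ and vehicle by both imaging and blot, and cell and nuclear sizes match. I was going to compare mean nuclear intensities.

Your total β-catenin is unchanged, which makes nuclear intensity a reasonable measure here. Trouble arises when a treatment increases the protein across the cell, as a couple of days of TGFβ can in fibroblasts. Nuclei then brighten even without Wnt transcription, and a per-cell nuclear:cytoplasmic ratio is needed to cancel the shared increase. With the same total and the same geometry, a brighter nucleus reflects redistribution, so proceed as you intended.

1. Draw nuclear masks from DAPI and confirm that the β-catenin channel is not saturated.
2. Subtract the secondary-only nuclear background from each nuclear mean.
3. Average the corrected values for each condition within an experiment, and make a paired comparison across your four experiments.
4. Make sure the positive control responds, and present the total protein measurements with your result.

An increase would show that more of the cell's β-catenin is nuclear at one hour. Whether TGFβ goes on to drive Wnt transcription varies between reports, so test that in your cells with AXIN2 or TOP/FOP, matching serum and allowing time for expression.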